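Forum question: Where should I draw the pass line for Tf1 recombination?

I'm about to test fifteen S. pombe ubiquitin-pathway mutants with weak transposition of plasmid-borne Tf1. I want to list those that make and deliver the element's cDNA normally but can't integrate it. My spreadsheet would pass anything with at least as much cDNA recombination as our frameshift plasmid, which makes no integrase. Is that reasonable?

Best answer: That line risks being too generous. For Tf1 on a plasmid in S. pombe, removing integrase cuts recombination to roughly half, whereas a stable integrase with a disabled active site gives roughly two-thirds. Your spreadsheet would pass strains that fall short of the second control.

Put both mutations in the same reporter construct and run them with wild type. Check that neither transposes above background and that the active-site protein is normally abundant. Take three or more independent isolates of everything through four days of liquid induction, then calculate:

Score = (recombinants per viable cell in the sample) / (recombinants per viable cell in wild type).

If the controls tie, keep yours. If the active-site mutant reliably wins, switch to it. One workable scheme averages three active-site mutants and rejects scores below 0.60, though it isn't known to sort hosts better, so base your line on your own scatter.

Send low scorers for cDNA measurement. Immunoblot all fifteen for integrase and the structural protein Gag, and list only passing strains that retain more than half the normal amount of each.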